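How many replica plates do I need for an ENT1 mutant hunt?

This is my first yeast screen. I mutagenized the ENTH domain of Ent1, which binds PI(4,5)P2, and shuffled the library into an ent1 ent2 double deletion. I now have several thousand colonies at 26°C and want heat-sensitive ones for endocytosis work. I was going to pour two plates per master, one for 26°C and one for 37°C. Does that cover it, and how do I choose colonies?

Best answer: Pour three, and put the extra one at 35°C. Score them after two days, and pick everything that grows at 26°C but fails at 35°C, 37°C, or both.

Warming changes the cell as well as your protein. PI(4,5)P2 goes up with heat, which may explain why some mutants altered near a lipid pocket fail at 35°C yet grow fairly well at 37°C. On your two plates, such a colony would look uninteresting. Saving 35°C for the retest won't help, because you would never have picked it.

Next, spot your picks alongside wild type at 26, 30, 35, and 37°C. Two degrees matter here, so check each incubator with a thermometer. If something bounces back at 37°C, repeat the test before calling it a plating error. Use whichever temperature gives the worst growth for your endocytosis experiments.

Don't drop the 37°C plate, though. This behavior is known from a handful of Boi1 alleles in one background, and Ent1 may differ. Comparing your two warm replicas is how you will find out.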